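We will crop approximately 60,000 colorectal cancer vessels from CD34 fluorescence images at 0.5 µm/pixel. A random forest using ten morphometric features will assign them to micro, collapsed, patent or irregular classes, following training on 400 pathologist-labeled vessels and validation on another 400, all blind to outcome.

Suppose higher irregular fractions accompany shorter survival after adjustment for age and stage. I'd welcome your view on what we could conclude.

Tumors with poor outcomes may differ in ways that affect classification. Crowded vessels can merge during segmentation, and patchy CD34 staining can create ragged outlines, so errors need not cancel even with blinding. To create the association, however, those errors would have to be substantial and track prognosis within stage. At 0.5 µm/pixel, gross vessel shape is well sampled, and ordinary misclassification is more likely to weaken the association. Check irregular-class performance in your validation set, particularly in crowded or dim regions.

The denominator also differs between tumors. An irregular fraction can double because irregular vessels double at a fixed total, or because the total halves as other vessels become scarcer. That leaves the association with the fraction valid, but you would need counts per tissue area to claim that irregular vessels are more abundant.

Assuming satisfactory validation, you could conclude that a higher proportion of irregular CD34-positive vessel profiles is associated with shorter survival in this cohort, after adjustment for age and stage. Its precision depends mainly on the numbers of patients and deaths. This makes it a candidate prognostic marker, without establishing that these vessels function poorly or cause progression.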